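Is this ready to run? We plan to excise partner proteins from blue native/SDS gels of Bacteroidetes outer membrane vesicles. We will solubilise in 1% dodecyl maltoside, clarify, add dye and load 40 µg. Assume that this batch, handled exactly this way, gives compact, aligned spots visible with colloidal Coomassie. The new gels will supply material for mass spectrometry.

Most people would ask whether there is enough protein, but Coomassie-visible spots are generally ample for identification.

The other thing to examine is that everything the detergent dissolves goes onto the gel. Bulk material extracted with a target can blur a separation, provided that enough is present to interfere. In vesicle extracts, lipid is suspected of causing smears that conceal partners, and the treatment is to dilute in 0.5% dodecyl maltoside and reconcentrate on a 100 kDa filter.

However, your batch resolves at the intended load without treatment. Whatever lipid it contains is not obscuring the spots, so washing is unnecessary. Go ahead as planned, adding the dye just before loading, and cut out your aligned spots.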